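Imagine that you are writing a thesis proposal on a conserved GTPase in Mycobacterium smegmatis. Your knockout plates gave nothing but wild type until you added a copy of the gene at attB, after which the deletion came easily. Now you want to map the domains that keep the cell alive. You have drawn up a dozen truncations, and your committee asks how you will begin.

Begin by trying to exchange the integrated copy for a vector with nothing in it. Your whole map assumes that cells cannot grow without this protein, and you have shown only that the mutant is hard to isolate. Recombination, competition and sucrose all stand between a viable mutant and your plate. If the protein is dispensable, every truncation could appear to work. We don't know how often deletion experiments mislead this way, but it has happened.

So take the confirmed deletion strain and introduce an empty attB vector with a different marker. Give a parallel batch the same amount of vector bearing the full gene. Select just the new marker under your assay conditions, and incubate generously. Look for loss of the old marker, verify the genotypes by PCR and Southern blot, and count true replacements per microgram.

Does only the full gene get in? Then make your truncations. Do both vectors get in about equally? Then you have your null, and your thesis starts with its phenotype. If neither does, turn to regulated depletion.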